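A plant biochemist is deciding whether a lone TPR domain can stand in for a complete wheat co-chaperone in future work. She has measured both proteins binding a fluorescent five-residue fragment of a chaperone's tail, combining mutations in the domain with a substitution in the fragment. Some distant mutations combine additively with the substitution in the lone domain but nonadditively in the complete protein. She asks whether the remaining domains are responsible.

Every binding energy belongs to a whole complex, including peptide and dye. Since ΔG = RT ln Kd, coupling inherits that dependence: C = RT ln[(Kp × Kl)/(Kw × Kpl)], with the single mutants above, and wild type and double mutant below. Thus D = C(complete) − C(lone) holds for one ligand only. Unchanged wild-type affinity fixes just one of four constants, and substituting another position leaves length untested. She must therefore remeasure D with a natively extended tail and identical mutations. If D persists beyond error, it supports a neighbor effect across both ligands. If it vanishes, it was specific to the short complex.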